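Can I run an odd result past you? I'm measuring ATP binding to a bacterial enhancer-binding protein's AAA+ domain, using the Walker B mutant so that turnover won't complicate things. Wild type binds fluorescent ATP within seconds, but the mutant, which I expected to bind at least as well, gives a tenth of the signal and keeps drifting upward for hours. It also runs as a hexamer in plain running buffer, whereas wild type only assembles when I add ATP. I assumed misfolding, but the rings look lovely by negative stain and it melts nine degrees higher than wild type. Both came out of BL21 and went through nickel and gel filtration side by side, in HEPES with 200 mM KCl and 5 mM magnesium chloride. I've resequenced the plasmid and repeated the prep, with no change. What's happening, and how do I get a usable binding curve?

Your mutant has most likely come through the purification with ATP from E. coli still bound, helped by the magnesium in your buffers. Wild type hydrolyses its ATP and lets go, whereas the Walker B mutant traps it between subunits. That would explain the ready-made hexamers and the extra nine degrees, and the slow drift would be fluorescent ATP entering as the old nucleotide leaves.

The quickest check is to compare UV spectra. Nucleotide-free protein usually has an A260/A280 near 0.6, and the mutant should be clearly higher than wild type. To confirm, precipitate a few nanomoles of each with cold perchloric acid, spin, neutralise the supernatant and run it on anion exchange or HPLC against ATP and ADP standards. A luciferase assay also works, but misses ADP.

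To empty the sites, dilute to a few micromolar to favour disassembly, and dialyse in the cold for a day or two against several changes of magnesium-free buffer with 5 to 10 mM EDTA and 10% glycerol. Then gel filter and restore the magnesium. Try a small portion first, since the empty protein may be less stable. Raising the salt to 0.8 to 1 M NaCl may also loosen the subunit contacts, but that depends on the protein, so test it alongside. In future preps, leave magnesium out from lysis until gel filtration. If nucleotide persists, use alkaline phosphatase or apyrase in EDTA-free buffer with the required metal ions, and remove the enzyme thoroughly, because traces will destroy your probe. Success should show as a lower absorbance ratio, loss of the hexamer and fast binding. Repeat the nucleotide assay too, since separated subunits can still hold it.

For the curve, titrate freshly stripped protein against a fixed probe concentration below the expected Kd, check that each point has plateaued, and use excess unlabelled ATP to measure background. Report an apparent Kd, since binding is coupled to assembly.

If the mutant won't tolerate stripping, use wild type with fluorescent ATPγS or AMP-PNP, bearing in mind that their affinities can differ from that of ATP and that ATPγS may hydrolyse slowly.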